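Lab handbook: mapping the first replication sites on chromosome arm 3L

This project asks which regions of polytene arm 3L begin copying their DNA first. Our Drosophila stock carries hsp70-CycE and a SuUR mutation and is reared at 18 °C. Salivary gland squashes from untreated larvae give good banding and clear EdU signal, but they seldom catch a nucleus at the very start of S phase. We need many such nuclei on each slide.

1. Collect third instars close to pupation. Their natural S phases, which would mask the induced round, have mostly ended.
2. Hold them at **35 °C for 30 minutes** in a moist, ventilated tube, confined below the waterline for even heating. The customary 37 °C delays and scatters entry, probably because cells recover unevenly from a transcription block.
3. Move them to room temperature. Dissect 70 minutes later for the first entrants, or at 90 minutes for essentially all nuclei, since entry takes about 20 minutes.
4. Label glands with 4 µM EdU in PBS for 7–10 minutes, then fix immediately to stop further incorporation.
5. Map nuclei with faint overall signal, a few dozen bright sites in decondensed regions, and unlabeled compact bands. Reject those labeled only in thick bands and the chromocenter, which are probably finishing a natural round.
6. Stay within three hours of the pulse, after which induced and natural rounds become confusable.

The temperature choice rests on qualitative evidence. Before mapping, sample every ten minutes from 60 to 100 minutes beside stage-matched unshocked larvae, and adopt the earliest time when nearly all nuclei look early.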